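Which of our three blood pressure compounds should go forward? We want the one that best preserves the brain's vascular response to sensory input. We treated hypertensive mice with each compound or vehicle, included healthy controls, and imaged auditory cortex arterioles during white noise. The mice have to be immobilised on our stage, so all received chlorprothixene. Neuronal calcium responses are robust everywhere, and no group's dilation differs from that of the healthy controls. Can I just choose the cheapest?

A quick reading would declare all three harmless to vascular responses when the assay may be unable to detect harm. Chlorprothixene can all but stop evoked arteriolar dilation, with little visible change in wide-field calcium. If your healthy animals barely dilate, matching them means nothing.

Compare their sound and silent trials first. Do this yourself, because the effect rests on slim evidence and not every lab sees the same thing.

If they are flat, repeat with isoflurane held near 1% in every group, dropping chlorprothixene even from premedication. This postpones dilation but maintains or boosts it, while more than about 1.5% reportedly weakens it. Keep induction short, await a stable diameter, and match arterioles by width and depth. Use anaesthetised pilots to choose the peak window and trial interval, and pilot each compound too.

Once controls respond convincingly, rank the compounds on 100 × (peak − baseline) / baseline, using trial-averaged diameters. Show baselines and timing as well, since a compound that widens resting vessels can lower that percentage.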